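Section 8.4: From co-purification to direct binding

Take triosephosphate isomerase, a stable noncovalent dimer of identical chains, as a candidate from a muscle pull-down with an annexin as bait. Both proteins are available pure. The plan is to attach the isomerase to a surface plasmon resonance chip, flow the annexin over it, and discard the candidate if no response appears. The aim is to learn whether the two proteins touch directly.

An intact dimer can give a misleading negative. Chip-bound commercial glutathione S-transferase binds truncated prostacyclin synthase only after a brief pH pulse halves the immobilized signal. With intact protein, that interaction is missed in either orientation. The likely reason is a site buried between subunits. If the isomerase behaves similarly, this plan would discard a partner, so proceed as follows.

1. Amine-couple the isomerase and an unrelated dimer on adjacent channels, and record both levels. Try light activation and sparse loading to favor attachment through one subunit.
2. Inject annexin at up to 25 µM, and an unrelated protein separately, without acidic regeneration. If the annexin binds, continue with ordinary analysis.
3. Otherwise, pulse both surfaces and restore running buffer. A first recipe to try is 10 mM glycine for 30–60 seconds at pH 3, moving toward pH 2 only as needed.
4. Verify that both immobilized signals halve. An assembly of n identical subunits held through just one should retain 1/n.
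5. Inject annexin at 0.1–1 µM, going higher if necessary, and match those concentrations with the unrelated protein. Comparable new binding in either control makes the response nonspecific.
6. If only the annexin and isomerase gain concentration-dependent binding, keep the hit provisionally and test an unpulsed monomer, such as a mutant with verified folding.

A student might ask, "How much can I trust this, and what if it doesn't work?"

The effect is established only for the transferase pair, and the glycine recipe is unvalidated. Acid could also create a sticky, partly unfolded protein, which is why the independent monomer matters. If the signal drop is wrong, adjust the coupling or pulse and repeat. If the drop is right but binding is absent, lower the hit's priority without excluding it, since indirect association and subunit damage look alike. If the mutant fails, leave the hit unconfirmed, because the mutation may have changed the site. If it binds specifically, accept the monomer as a direct partner in vitro.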